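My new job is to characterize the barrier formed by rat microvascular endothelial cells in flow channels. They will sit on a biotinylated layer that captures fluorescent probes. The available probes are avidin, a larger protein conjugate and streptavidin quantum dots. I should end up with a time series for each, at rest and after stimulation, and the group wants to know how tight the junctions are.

My instinct is to plot all three against size, but that would mislead me. In this system the dots read roughly fourfold above avidin at rest. I could end up blaming large gaps in a perfectly good monolayer.

So the verdict has to rest on the proteins. After checking linearity and spare capture capacity without cells, I'll run each probe alone at 0.09 µM in Ringer's with 1% albumin. I'll take substrate images during brief clean flushes, every 2 minutes for 20 minutes. Permeability is the slope over luminal intensity, times volume over wall area. This is a serviceable procedure, though it hasn't been shown to beat others.

With 10 nM platelet-activating factor, I expect avidin to trace junctions, the bigger protein to mark three-cell corners, and dots to cover cell bodies. Before stimulation I'll hardly see the proteins.

The dots might travel through cells, but clinging to them or staying inside could look identical. I'll give them their own column, headed apparent permeability, and grade the junctions from protein rates and patterns.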